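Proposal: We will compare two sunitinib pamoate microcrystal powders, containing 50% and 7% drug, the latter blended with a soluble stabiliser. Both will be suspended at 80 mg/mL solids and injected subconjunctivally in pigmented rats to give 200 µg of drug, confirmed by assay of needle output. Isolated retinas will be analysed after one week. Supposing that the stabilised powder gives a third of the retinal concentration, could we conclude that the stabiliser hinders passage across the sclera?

Review: Unequal dosing is the customary objection to such comparisons, and your output assay answers it.

However, fixing both dose and solids concentration forces the depots to differ in size. Whenever a source sits between an absorbing barrier and a clearing tissue, its size may alter the fraction going each way, even if the barrier is unchanged.

The richer powder needs 5 µL, while the stabilised one needs about 36 µL. The second bleb will cover more sclera, but will also meet more of the conjunctiva's circulation and lymph drainage. Any resulting loss would be charged to the stabiliser, and you might discard a harmless ingredient.

Your conclusion would not follow, because at equal doses a small, concentrated injection of these crystals can give several times the retinal level of a large, dilute one. Competing clearance is probably responsible, though it remains a hypothesis. There is no established scaling rule, so I cannot say how much a sevenfold volume difference would contribute, and you cannot correct for it afterwards.

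Please add an arm in which the 50% powder is diluted to 36 µL with saline alone, keeping its drug and excipient masses unchanged. Use the same posterior site throughout and record reflux. Comparing the two 36 µL arms will test the formulation, although not scleral permeability specifically. Comparing the 50% powder at 5 and 36 µL should show how much is gained simply by keeping the injection small.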